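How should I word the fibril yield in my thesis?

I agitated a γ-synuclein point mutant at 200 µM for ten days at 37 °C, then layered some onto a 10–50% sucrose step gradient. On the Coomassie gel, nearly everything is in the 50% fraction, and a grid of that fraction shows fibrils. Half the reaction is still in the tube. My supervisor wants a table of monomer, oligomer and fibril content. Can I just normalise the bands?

The 50% layer can hold dense synuclein oligomers as well as fibrils. Your grid shows that fibrils are present, but cannot tell you their share of the band. Fortunately, those oligomers stay soluble in a short spin without sucrose.

Mix your leftover reaction without sonicating, save an aliquot, and spin a measured volume in reaction buffer for 30 minutes at 100,000g. Densitometry of supernatant against the saved aliquot gives the soluble fraction, s.

Don't call all of that monomer. Run it immediately on your gradient at 113,000g for 4 hours, with fresh monomer, preformed fibrils and unspun reaction in neighbouring tubes. Using volume-corrected bands from every fraction, calculate m, the share in the monomer control's zone.

Your table entries are fibril = 100(1 − s)%, monomer = 100sm% and oligomer = 100s(1 − m)%.

Check recovery, and make new grids. The pellet should be fibrillar, whereas fibrils in the supernatant's bottom fraction mean you need a longer first spin. This behaviour is documented mainly for one variant, so your mutant may prove to have few dense oligomers.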